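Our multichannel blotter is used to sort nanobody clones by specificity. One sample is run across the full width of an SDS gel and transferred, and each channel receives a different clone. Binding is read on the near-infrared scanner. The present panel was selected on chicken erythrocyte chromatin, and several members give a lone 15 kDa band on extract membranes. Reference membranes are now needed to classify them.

1. Prepare H2A/H2B and H3/H4 membranes alongside the four single-histone membranes, with matched loads and unchanged gel conditions. A lone band can come from a clone that binds only H2A–H2B dimers, which likely re-form after blotting.
2. Screen every clone on all six, because singles alone would misclassify such binders as negative.
3. Verify pair-only hits by overlay, since adding soluble partner to a blotted subunit should rescue detection while buffer should not.
4. Require agreement from an ELISA of complexes versus subunits, because experience with such clones is very limited.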